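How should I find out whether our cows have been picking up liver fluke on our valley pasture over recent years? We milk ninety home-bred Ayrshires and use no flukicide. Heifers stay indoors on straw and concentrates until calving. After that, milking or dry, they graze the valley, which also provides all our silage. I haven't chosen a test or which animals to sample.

**Best answer:** Before attributing a long-lived marker to an animal's current home, ask where else it could have been acquired, because the evidence may outlast a move. On many dairies, heifers catch fluke on separate grazing, and without treatment many apparently remain seropositive for years. Their results then wrongly incriminate the cow pasture.

That mistake needs a second source, and your herd has none. Straw and concentrates indoors offer no realistic exposure, and all the grass eaten afterwards comes from the valley. Even an infection several years old leads back to the same land.

Simply take blood from your oldest cows about a month after housing and request a standard fluke antibody ELISA. If they are clearly positive, you can attribute the infection to the valley.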